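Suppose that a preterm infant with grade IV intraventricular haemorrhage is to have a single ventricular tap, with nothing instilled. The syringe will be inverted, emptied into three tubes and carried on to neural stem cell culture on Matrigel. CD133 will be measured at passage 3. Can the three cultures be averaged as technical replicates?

Numbered portions of one collection are not always equivalent. If a cavity is rinsed along the way, cells that had gathered there may leave early and be scarce in later portions. This probably explains why, in endoscopic lavage, the initial cerebrospinal fluid gives cultures that are about two-thirds CD133-positive, while the washings give about a quarter.

That difference requires an early fraction and a later wash. Here there is no wash, and all three tubes come from one mixed syringe of undiluted fluid. Spin each at 370 × g for 10 minutes, culture them identically and average the three percentages, counting the infant as one biological replicate.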